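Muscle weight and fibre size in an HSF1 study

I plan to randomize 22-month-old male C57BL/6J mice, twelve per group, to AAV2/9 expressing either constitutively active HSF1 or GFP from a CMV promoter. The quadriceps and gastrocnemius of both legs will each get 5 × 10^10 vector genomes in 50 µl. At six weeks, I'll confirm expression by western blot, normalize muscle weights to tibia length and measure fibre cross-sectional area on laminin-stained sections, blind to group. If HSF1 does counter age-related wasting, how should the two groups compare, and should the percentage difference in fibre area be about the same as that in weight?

The link between your two measurements is mostly geometry. Muscle mass is approximately density times fibre number, fibre length and mean fibre area, plus the non-fibre tissue. In an adult mouse, length is largely fixed by the skeleton, and fibre number should change little in six weeks. Mass therefore scales about directly with area, so a 10% gain in area means roughly 10% in weight, though only about 5% in diameter.

One concern is that the injection, vector or GFP could injure the control muscles and make HSF1 look protective. Both groups receive the same needle, volume and capsid, however, and acute injection damage should have largely resolved by six weeks. GFP is the unmatched part, and it can be toxic at very high expression. It would need to shrink the whole muscle by several percent to mislead you, which is unlikely at this ordinary intramuscular dose and duration. Your sections should also reveal such damage as widespread small regenerating fibres, with central nuclei if you counterstain. I would keep this control.

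Uneven transduction could also separate the readouts, because weight averages the whole muscle while a field near the injection may contain only the best responders. AAV9 in 50 µl should spread well through muscles this size, so measuring across whole sections at a matched mid-belly level should keep that discrepancy small.

If HSF1 counters wasting, you should see higher tibia-normalized quadriceps and gastrocnemius weights than with GFP, and a fibre area distribution shifted towards larger values. The percentage differences should be about the same, with area perhaps slightly ahead because connective tissue and fat dilute the weight change. Controls will probably lose only a few percent over six weeks, as a rough estimate, so a much larger advantage would indicate growth as well as preservation.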